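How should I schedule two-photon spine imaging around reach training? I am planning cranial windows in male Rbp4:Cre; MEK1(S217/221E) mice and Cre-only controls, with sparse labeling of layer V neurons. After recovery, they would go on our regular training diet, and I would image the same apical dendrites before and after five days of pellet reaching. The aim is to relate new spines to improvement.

Settle feeding first, because spine turnover requires a healthy mouse at both imaging sessions. Anecdotally, regular mild restriction can be accompanied by illness and death in this cross. Rbp4:Cre recombines in liver too, and the mutants' livers are enlarged, but why they die is unclear.

After surgical recovery and baseline imaging, fast both groups just 2-4 hours before one daily 5-minute session, then refeed. They learn on this regimen, though it may or may not reduce losses. Check weight and condition daily, reimage after day five, and abandon fasting if mutants become unwell.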